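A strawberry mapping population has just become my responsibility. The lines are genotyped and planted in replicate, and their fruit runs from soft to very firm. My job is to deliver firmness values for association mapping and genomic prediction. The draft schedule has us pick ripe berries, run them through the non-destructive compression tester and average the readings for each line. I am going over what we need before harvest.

Compression alone could cost me much of the genetic signal, possibly because it blends skin and flesh with size and turgor. I need jointly trained assessors giving every berry two nine-point scores, one for skin by thumb rub and one for flesh by gentle squeeze, after the tester has read it. Those will be my primary traits, analyzed separately. Support for this is limited, so I will compare heritability and cross-validated genomic predictive ability in our own lines. Only if the tester equals or beats the scores on both will I stop scoring.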